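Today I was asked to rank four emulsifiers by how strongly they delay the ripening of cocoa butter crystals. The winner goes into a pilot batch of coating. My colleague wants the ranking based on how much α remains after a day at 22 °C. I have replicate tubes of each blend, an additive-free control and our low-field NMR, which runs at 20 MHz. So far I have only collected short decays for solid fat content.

The usual three-term fit lets its α Gaussian swallow unmodelled β/β′ signal, so I could be ranking misfit. I'll append CPMG echoes to a 100 µs free induction decay and use non-negative least squares on preset distributions. Only Gaussians, exp[−½(t/T)²], at 11–13 µs count as α. Exponentials at 17–45 µs join Gaussian-damped sincs (0.145–0.190 rad/µs, with damping calibrated on tempered butter) as β/β′. Slower exponentials cover semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). I'll rank α's share of total amplitude, distrust gaps of a few points, and verify the winner by diffraction.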